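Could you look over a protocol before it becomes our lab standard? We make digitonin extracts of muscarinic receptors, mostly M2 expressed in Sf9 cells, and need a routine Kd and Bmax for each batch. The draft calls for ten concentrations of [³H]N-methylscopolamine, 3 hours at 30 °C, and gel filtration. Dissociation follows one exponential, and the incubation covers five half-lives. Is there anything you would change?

Yes, I would lengthen the Sf9 M2 incubation to about 15 hours. In that extract, binding crests at around 20 minutes and then sinks to a level that holds from 9 to 21 hours. At 3 hours it is still too high, so affinity, Bmax, or both will be exaggerated. The likely reason is a slow shift of sites to lower affinity, which a clean dissociation curve does not reveal.

Before adopting the protocol, run concentrations below, near, and above the expected Kd of about 10 nM. Take frequent samples for an hour and further ones at 3, 6, 9, 15, and 21 hours. Keep going when the counts drop, because the end of the decline tells you how to read it. Leveling off above zero favors redistribution, whereas an unending fall suggests inactivation.

Adopt a time at which all three curves are flat, and check their endpoints against an independent saturation curve. If you suspect a fragile subpopulation, see whether adding saturating radioligand late restores binding. Each of your other subtypes needs its own time course.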